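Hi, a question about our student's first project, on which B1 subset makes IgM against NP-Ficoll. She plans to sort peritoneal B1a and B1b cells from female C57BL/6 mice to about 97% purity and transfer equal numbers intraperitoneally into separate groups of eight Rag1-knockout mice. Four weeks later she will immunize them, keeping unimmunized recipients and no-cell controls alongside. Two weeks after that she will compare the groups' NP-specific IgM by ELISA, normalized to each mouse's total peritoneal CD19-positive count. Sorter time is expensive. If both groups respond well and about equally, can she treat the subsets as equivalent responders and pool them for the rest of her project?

I need to work out whether equal titers could arise even if only one subset really responds. Natural IgM that binds NP could mislead, but the unimmunized recipients measure that. Rag1-knockout hosts make no antibody, and the no-cell controls confirm it. Eight mice per group cannot establish tight equivalence, though they should reveal a gross difference.

Purity worries me more. At 97%, a transfer of, say, 100,000 B1a cells could include up to 3,000 B1b cells, since the two are separated along a fairly continuous CD5 distribution. That would be negligible in a short assay. Here, however, self-renewing cells get four weeks in an empty host, followed by two weeks of antigen-driven expansion. A roughly thirtyfold deficit is only five doublings, and the response may plateau, so the titer need not be proportional to input. My recollection is also that B1b cells are particularly strong NP-Ficoll responders, which makes this more than a theoretical alternative, though reports conflict on whether B1a recipients really end up with both populations and comparable titers.

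Does the normalization rescue it? A total CD19 count cannot tell me which subset the cells came from, and much of the IgM will be secreted by cells that have left the peritoneum for sites such as the spleen. Endpoint CD5 staining would not settle it either, because CD5 can change with activation and a small responding population could hide among many bystanders. None of the planned controls identifies the source of the antibody.

Equal responses could therefore mean either two competent subsets or one subset responding in both groups. Pooling on that evidence carries a real risk of erasing the very difference her project asks about, so I would keep them separate. I would add recipients in which each subset is spiked with about 3% of the other from IgM-allotype-congenic donors, and read NP-specific IgM by allotype. Pooling becomes defensible only if the spike contributes little and the majority populations respond comparably.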